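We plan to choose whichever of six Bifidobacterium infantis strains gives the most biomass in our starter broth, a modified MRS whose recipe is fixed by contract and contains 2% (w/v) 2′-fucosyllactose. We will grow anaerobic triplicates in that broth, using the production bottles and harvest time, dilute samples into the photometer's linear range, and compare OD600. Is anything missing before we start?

Most people would ask whether dense cultures will saturate the photometer, but your dilutions take care of that.

You are also comparing at one high setting, and responses can reverse at the high end. Spinning blood harder, for example, first lowers a platelet-inflated lipid reading and then raises it slightly, possibly through release from red cells. Bifidobacterial biomass can turn around too, so that 2% of this sugar understates a strain's best yield by nearly half.

That misleads only when the reading is taken as the strain's full capacity. Your contract fixes the concentration, so yield at 2% is exactly what you need to know. Some strains may well do better on less, but that cannot change which wins in your broth. Run the comparison as planned, and choose the strain with the highest blank-corrected, dilution-corrected density.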